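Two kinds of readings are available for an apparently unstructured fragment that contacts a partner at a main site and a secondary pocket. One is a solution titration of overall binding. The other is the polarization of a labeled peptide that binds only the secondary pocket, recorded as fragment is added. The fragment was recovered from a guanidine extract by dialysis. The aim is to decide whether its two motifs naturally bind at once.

Overall binding registers a complex even when only the anchor is attached. Probe displacement requires the secondary pocket to be filled, so we need a constant from that signal.

Let P, L and C be total partner, probe and fragment. Obtain bound probe, B, by calibrating the signal against free and saturated probe, and measure the probe's Kd with the same partner batch. Mass action gives free partner as R = Kd × B/(L − B). The remaining partner is assigned to the fragment, so X = P − B − R. The competition constant is then Kc = R × (C − X)/X.

If nearly every bound fragment fills the pocket, both assays count the same complexes, and Kc approaches the overall dissociation constant. Inactive protein shifts both constants similarly. Failure of the weak contact raises Kc disproportionately.

However, that failure could have been introduced during purification. Guanidine may erase local structure that aligns the motifs, and dialysis need not rebuild it. To learn what the natural fragment does, purify it cold without denaturant and repeat both measurements. Check intact masses too, since a clipped motif would look similar. Support for this structural explanation is limited and indirect, so let the native batch decide whether your original material is usable.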